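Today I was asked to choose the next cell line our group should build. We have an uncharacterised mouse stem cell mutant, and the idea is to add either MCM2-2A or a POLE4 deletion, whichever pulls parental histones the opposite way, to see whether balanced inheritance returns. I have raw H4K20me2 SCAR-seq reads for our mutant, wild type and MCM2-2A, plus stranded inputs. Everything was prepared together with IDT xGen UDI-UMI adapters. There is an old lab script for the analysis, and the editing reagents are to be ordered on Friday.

The xGen UDI-UMI adapters are what catch my eye. They are reported to give reads from the complement of the nascent strand. If our script assumes ordinary Y-adapter geometry, it will get the magnitude right and the direction wrong, and I will recommend a partner that pushes histones the same way as our mutant. I will work in this order.

1. I will read the script to see which mate it counts and whether it exchanges strands. I want F and R to mean forward and reverse read 1 signal, with exactly one correction overall.
2. I will calculate counts per million for each strand in 1 kb windows, then average over the 30 windows on each flank.
3. I will subtract the corresponding stranded input, raise negative values to zero and discard windows where both strands are under 0.3 counts per million.
4. I will take (R − F)/(R + F), the usual score times −1, and average it around initiation zones from Okazaki fragment sequencing. Negative on the left with positive on the right then means leading bias.
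5. I will look at MCM2-2A first, because it must show strong leading bias. The adapter claim comes from a methods note with no side-by-side test, so this control has the final say. If it is mirrored, I will trace the strand handling and fix the sign for the whole batch. Comparing our unknown mutant with fork directionality could not expose that error.
6. Only then will I choose. If our mutant favours the leading strand, I will propose deleting POLE4, which gives a moderate lagging bias. If it favours the lagging strand, I will propose MCM2-2A.

I should also budget for spike-in-normalised ChOR-seq of parental marks on nascent chromatin. Partition is only a ratio, so a flatter profile in the double mutant could mean either restored recycling or loss of histones from the previously favoured strand.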